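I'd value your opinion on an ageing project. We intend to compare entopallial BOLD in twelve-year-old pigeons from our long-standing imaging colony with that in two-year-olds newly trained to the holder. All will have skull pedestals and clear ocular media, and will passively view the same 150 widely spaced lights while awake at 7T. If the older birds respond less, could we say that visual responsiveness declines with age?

Your groups differ in how familiar they are with a procedure that offers them nothing. Novelty can keep a newcomer vigilant, whereas a veteran is free to relax, so any measure that depends on arousal may track experience.

Your old birds are also your veterans, and well-habituated pigeons nap in the scanner. That probably reduces their averaged response, by an amount nobody has established. You could get the predicted decline from perfectly healthy visual systems, so the result wouldn't support the claim.

Match the habituation as far as you can, and give both groups a reason to watch. The working remedy, based on experience with the birds, is a night without water followed by a sip of about 0.2 ml during each light, with no task attached. Obtain approval, including veterinary advice for the old birds, and restore water afterward. Sipping hardly moves a rigidly held skull.

Reward does recruit other regions, so confine the comparison to the entopallium, and use a jaw sensor to confirm that both groups keep drinking. Regression can't separate light from water when they always coincide, so for a claim about vision itself, include light-only and water-only probe trials with eye monitoring.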